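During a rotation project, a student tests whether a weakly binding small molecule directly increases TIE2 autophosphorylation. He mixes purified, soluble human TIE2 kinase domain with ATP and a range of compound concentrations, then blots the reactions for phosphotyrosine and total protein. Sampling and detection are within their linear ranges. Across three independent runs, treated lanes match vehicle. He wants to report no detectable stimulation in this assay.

**1. When does a flat TIE2 blot conceal activation?**

In confluent cells, a weak angiopoietin may activate a small junctional pool that lysis dilutes. Detecting it requires staining and measuring phospho-TIE2 over total TIE2 within junctions.

**2. Could such a pool be hiding here?**

No, his kinase is purified and mixed in solution, so there are no junctions to be averaged with the rest of a cell.

**3. What should he report?**

He should normalize phosphotyrosine to total protein as usual and report no detectable stimulation of the isolated domain at these concentrations.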